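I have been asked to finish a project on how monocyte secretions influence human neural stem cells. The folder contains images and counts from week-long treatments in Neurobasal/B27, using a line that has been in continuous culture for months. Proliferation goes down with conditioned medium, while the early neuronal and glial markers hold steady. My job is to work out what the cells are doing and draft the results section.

My first instinct is to write "quiescence", but could these cultures have shown differentiation at all? Falling KI67 doesn't answer that. It can fall in Neurobasal/B27 while the DCX and A2B5 responses stay hidden. Months of passaging may separately have removed the glial response, even if NESTIN still looks fine.

So I need cells below passage 10 in KnockOut DMEM/F-12 with 2% B27. I'll put sister wells in Neurobasal/B27 and run the old culture in both too, so that I can separate medium from age. Everything gets the same conditioned batch at 5%, 12.5% and 25% for eight days, with matching incubated blanks and separate wells for a known inducer.

For each marker I'll fit percent positive ~ conditioning × basal medium × dose + (1 | experiment), adding conditioning × passage. Support for this masking is thin, so I want to see those interactions in our own line.

Meanwhile, the draft will tie the flat markers to their medium and passage and flag possible masking. If they rise on repetition, I'll claim early differentiation only.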